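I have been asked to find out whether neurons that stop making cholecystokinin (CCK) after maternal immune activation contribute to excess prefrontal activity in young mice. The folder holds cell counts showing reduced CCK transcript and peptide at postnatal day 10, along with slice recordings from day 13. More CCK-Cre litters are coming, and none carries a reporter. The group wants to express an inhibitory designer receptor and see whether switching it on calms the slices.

Everything depends on which cells get the receptor. My first thought was that a Cre-dependent vector would reach only neurons still making CCK. But the vector responds to Cre protein, which can be there after CCK has become undetectable. I could end up silencing both populations and crediting the wrong one.

So I will begin with day 10 sections from treated and saline litters, staining Cre against CCK peptide and separately against the transcript. For each animal I need the ratio of CCK-negative Cre cells to all Cre cells. If it climbs with treatment and the denominator stays level, the affected neurons are reachable. The evidence for retention is limited and its duration is unknown, so missing Cre would send me to an earlier age.

Then I will deliver the tagged receptor by herpes simplex vector on day 10, since AAV is too slow for day 13 recordings. Cre-negative pups will reveal any leak. I will classify all tagged cells by CCK and transmitter. Any calming will reflect that mixed population, so I cannot assign it to the CCK-negative cells alone.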